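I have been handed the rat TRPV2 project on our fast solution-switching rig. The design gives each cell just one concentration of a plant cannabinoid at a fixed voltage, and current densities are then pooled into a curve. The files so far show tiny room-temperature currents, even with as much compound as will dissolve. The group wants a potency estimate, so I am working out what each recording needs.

Fast switching won't hurry a slow channel. Even after sensitization, I could be reading unfinished responses at room temperature and pooling underestimates. I need both priming for size and warmth for speed.

Each cell, on a fresh coverslip, will get one agonist-free ramp to about 60 °C. Then I'll hold it at 42 °C, below the heat threshold, take a baseline to subtract, and apply its concentration until the current flattens. My estimate will describe those conditions only. This approach has little testing behind it, so I'll first check that low concentrations really settle.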